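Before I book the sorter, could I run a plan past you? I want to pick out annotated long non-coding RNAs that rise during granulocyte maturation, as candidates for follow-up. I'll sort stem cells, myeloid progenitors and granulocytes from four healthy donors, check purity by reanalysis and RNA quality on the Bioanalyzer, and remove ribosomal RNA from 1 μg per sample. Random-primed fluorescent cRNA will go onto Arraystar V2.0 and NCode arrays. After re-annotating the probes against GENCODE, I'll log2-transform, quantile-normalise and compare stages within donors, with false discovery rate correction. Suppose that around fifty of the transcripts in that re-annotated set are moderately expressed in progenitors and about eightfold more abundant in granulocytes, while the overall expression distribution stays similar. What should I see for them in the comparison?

An array reports only transcripts for which it carries probes, so it will miss some non-coding RNAs that sequencing would find. That would matter for a complete catalogue of myeloid transcription. Here, however, the aim is to find annotated candidates, and the fifty transcripts are already in the re-annotated probe set. Their moderate expression in progenitors should also put them above background, with room to rise before saturation. Limited coverage therefore does not affect their detection.

Quantile normalisation could distort the comparison if maturation shifted the whole expression distribution, since it forces all samples to share one. The distributions are similar in this case, and fifty changing transcripts among many thousands will barely disturb them. Granulocytes do contain much less RNA per cell than progenitors, so equal inputs measure abundance relative to the RNA pool rather than copies per cell, but that is a suitable basis for choosing candidates.

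Background and cross-hybridisation also tend to compress array ratios. An eightfold rise is three log2 units, so compression would have to remove most of the effect to conceal it, which is unlikely for moderately expressed transcripts. As a rough illustration, a standard deviation of 0.5 log2 units among the within-donor differences gives a standard error of 0.25 with four donors, which is small beside even a compressed change of two units.

The fifty transcripts should therefore appear as consistently upregulated in granulocytes relative to progenitors, with log2 fold changes near three or somewhat lower, roughly two to three. Most should pass false discovery rate correction in a paired, variance-moderated analysis, and those represented on both platforms should generally agree. A few may be lost to weak or isoform-specific probes, but the plan should deliver the intended candidate list.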